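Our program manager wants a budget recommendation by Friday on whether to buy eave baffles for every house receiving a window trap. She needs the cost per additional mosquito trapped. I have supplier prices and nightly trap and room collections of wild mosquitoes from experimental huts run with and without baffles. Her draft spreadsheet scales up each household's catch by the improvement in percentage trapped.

That scaling could have us paying for captures that do not exist. The percentage can improve by about 20 points merely because rooms hold fewer mosquitoes, perhaps because baffles keep some out.

I will compare absolute trap and room counts per hut-night, with intervals, controlling for hut, sleeper and date. Then I will divide the nightly baffle cost by the increase in trap count. Without a demonstrated increase, I cannot quote a dependable figure, and I will report emptier rooms separately. Experience elsewhere is mixed, so we should check counts in local houses before ordering.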